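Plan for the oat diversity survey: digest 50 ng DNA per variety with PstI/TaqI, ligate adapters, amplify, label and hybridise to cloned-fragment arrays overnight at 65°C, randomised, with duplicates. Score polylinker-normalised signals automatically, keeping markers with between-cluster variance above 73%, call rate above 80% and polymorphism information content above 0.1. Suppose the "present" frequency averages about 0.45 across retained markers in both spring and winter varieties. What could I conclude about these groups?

These are dominant calls, so a failed amplification or weak spot could pass for absence. To distort the comparison, though, errors would have to be common or favour one group. Normalisation and the cluster and call-rate filters remove most ambiguous signals, duplicates expose failures, and randomisation spreads the remainder across both groups. Even 2% random miscalls would move 0.45 only to about 0.452.

I can conclude that spring and winter varieties carry a similar proportion of the retained fragments, about 45%. That average does not establish genetic similarity, since opposite differences at individual markers cancel. To see whether the groups separate, I would compare marker-by-marker frequencies and run a principal coordinates analysis.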